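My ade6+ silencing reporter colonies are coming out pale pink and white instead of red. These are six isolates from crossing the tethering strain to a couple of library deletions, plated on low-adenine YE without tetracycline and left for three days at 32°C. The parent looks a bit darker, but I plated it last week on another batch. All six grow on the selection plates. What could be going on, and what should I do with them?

I'd suspect the plates and timing first. Red pigment builds up only once adenine runs low, so a richer batch or younger colonies will look paler, and last week's parent isn't a fair comparison. Replate all six beside the parent and known red and white controls on one batch, aiming for 100 to 200 colonies per plate. Give them four to five days at 32°C, then a night or two at 4°C to deepen the colour.

If the parent is pale too, remake the plates, with no added adenine or your lab's proven low dose. If it is red and the isolates stay pale, check what segregated in the cross. Selection only shows that the markers are present, so use PCR to confirm the tether, the tetO reporter and the deletion. Check the endogenous ade6 allele as well, since library strains commonly carry M210 or M216, which give different shades, and any functional copy will mask silencing. Phloxine B plates will help pick out diploids, where those two alleles can complement and give white colonies.

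If the genotypes are right, the deletions may really weaken silencing. That is convincing when independent isolates agree and siblings without the deletion are red. Keep all six for now, and confirm any consistent difference by ade6 RT-qPCR or H3K9me2 ChIP.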